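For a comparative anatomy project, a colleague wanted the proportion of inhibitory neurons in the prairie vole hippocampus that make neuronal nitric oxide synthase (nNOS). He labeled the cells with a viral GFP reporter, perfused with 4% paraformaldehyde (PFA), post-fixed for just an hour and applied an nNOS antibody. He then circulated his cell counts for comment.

His short post-fix is no safeguard, because 4% PFA can hide nNOS, potentially costing about half the positives. He should lower the concentration too, fixing fresh tissue briefly in 1% PFA with no 4% perfusion, for the shortest time that preserves structure and GFP. The benefit in voles is uncertain, so he should stain both preparations together. For each animal, he should report 100 × double-positive somata / GFP-positive somata as a lower bound, since some cells stain only in processes. Pyramidal cells may also stain and cannot be negative controls.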